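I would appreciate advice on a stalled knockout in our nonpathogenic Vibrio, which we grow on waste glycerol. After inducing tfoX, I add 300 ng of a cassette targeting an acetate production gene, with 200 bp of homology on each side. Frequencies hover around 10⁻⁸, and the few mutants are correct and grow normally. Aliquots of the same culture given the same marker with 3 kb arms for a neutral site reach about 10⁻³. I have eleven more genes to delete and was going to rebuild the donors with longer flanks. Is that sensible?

Transformation frequency under tfoX induction reflects both the donor and the cell's supply of a second regulator, QstR. When that supply is short, even a well-designed donor performs badly, and co-expressing tfoX and qstR deserves an early test. Your culture, however, reaches one in a thousand with the long-armed donor. Those very cells take up and integrate DNA efficiently, so a QstR shortage does not explain the gap. Short arms recombine poorly, and your plan to lengthen them is right.

1. Keep your present plasmid and induction conditions. Begin with the acetate gene, since you know that its loss is tolerated.

2. Amplify about 3 kb from each side of the target, using this isolate's genomic DNA as the template. Join the flanks to the marker by overlap PCR.

3. Check on a gel that the product is mostly full length, then purify and quantify it.

4. Split an induced culture four ways. Give three portions 300 ng of the rebuilt donor, the old donor or the neutral-site donor, and give the fourth no DNA. Repeat with three independent cultures.

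5. After your normal recovery, plate dilutions with and without antibiotic. Correct for dilution and volume, divide resistant colonies by viable cells, and compare the values on a log scale. Where nothing grows, give the frequency as less than the reciprocal of the viable cells screened.

6. Restreak several colonies and verify the replacement by PCR with primers outside the arms. Once that works, build the other eleven donors in the same way.

The rebuilt donor should move much closer to the neutral-site frequency, although loci differ and it need not match exactly. If it still lags while the control stays high, inspect its assembly and confirm that its flanks match the chromosome. Include the neutral-site donor in later batches so that you can tell a faulty construct from a poorly induced culture.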